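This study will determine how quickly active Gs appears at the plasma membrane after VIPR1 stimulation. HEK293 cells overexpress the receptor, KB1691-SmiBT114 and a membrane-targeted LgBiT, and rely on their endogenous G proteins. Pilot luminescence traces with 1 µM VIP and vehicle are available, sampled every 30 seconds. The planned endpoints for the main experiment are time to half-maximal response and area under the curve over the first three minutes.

**All Gs endpoints will come from cells pretreated with 1 µM YM-254890 for 30 minutes at 37°C and kept in it during recording.** VIPR1 also activates Gq/11 at the surface, and KB1691 reports that activity as a rapid, transient signal. Left unblocked, it would inflate the three-minute area and distort the rise time. The pilot traces therefore cannot supply either endpoint.

Half of each suspension will receive the inhibitor, and half will receive matched 0.1% DMSO. Both arms will include VIP and vehicle wells, read for 5 minutes before addition and 30 minutes afterward.

With L₀ defined as a well's mean baseline, each arm's response will be ΔLum = mean(L/L₀, VIP) − mean(L/L₀, vehicle). Complete curves will be inspected before endpoints are extracted from the inhibitor arm.

The difference ΔLum(DMSO) − ΔLum(inhibitor) will be reported as an approximate Gq/11-dependent component, since the pathways may interact. It will not be taken as proof that the sensor binds Gq/11. As a specificity check, the inhibitor should leave responses in Gαq/Gα11 double-knockout cells unchanged.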